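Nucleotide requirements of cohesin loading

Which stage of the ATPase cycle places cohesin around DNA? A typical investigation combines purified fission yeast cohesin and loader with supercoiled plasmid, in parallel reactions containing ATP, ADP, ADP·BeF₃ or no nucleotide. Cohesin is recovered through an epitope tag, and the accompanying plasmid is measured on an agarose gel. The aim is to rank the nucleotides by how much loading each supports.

A valid ranking requires prolonged exposure to warm salt. When hydrolysis is blocked, DNA can become enclosed between the loader and Smc3 without entering the main ring. This enclosure withstands cold salt and loses linearized DNA, so conventional controls mistake it for loading.

Stop the reactions in cold 750 mM NaCl and capture at 4°C, omitting nucleotides from then on. Wash cold, once at 750 mM and three times at 500 mM NaCl. **Incubate half the beads in 500–750 mM NaCl at 32°C for 60 minutes**, with the remainder on ice. The intermediate releases its DNA, while the products of hydrolysis largely persist. A few minutes may not suffice. Collect the supernatants, wash in cold high salt, rinse at about 100 mM NaCl, and elute.

Calculate completed loading as 2 × warm-retained DNA/input, and compare it with the no-nucleotide value. Verify that cohesin remains bound, that released DNA is intact, and that linearization frees the surviving DNA. These conditions rest on limited fission yeast evidence, so calibrate other species, mutants or analogs with a time course.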